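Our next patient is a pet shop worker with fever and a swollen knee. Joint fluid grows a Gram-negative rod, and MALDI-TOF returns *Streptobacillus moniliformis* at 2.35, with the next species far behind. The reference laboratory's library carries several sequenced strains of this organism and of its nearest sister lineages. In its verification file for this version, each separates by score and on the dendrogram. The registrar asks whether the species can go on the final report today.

Look first at which species the library contains, because that determines what a high score means. Imagine it held a lone *S. moniliformis* spectrum. Distant relatives would score badly, which would reassure you, yet a close sister could share enough peaks to cross 2.0 under the wrong name. A positive diagnostic PCR would not rescue you, since relatives can share primer sites. In that laboratory you would report the genus, and sequence if you needed the species.

Now recall what this laboratory has. The nearest sisters are represented by sequenced strains, and the current library has been shown to distinguish them. Our patient's isolate had every chance to match one of them, and it clearly matched *S. moniliformis* better. So tell the registrar yes. The species goes on the report today, and there is no reason to wait for sequencing.

Laboratories have had mixed experiences of how much missing entries matter. Wherever you end up working, ask to see how the closest relatives performed on your own system.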